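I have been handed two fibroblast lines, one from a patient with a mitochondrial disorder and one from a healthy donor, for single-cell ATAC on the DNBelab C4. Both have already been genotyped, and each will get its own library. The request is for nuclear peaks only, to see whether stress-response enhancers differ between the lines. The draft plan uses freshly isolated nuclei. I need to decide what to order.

Does the diagnosis change my preparation? It would if I needed mitochondrial DNA from each cell. I would then have to fix whole cells, and on C4 I would choose cold methanol, because formaldehyde depresses mitochondrial recovery there, perhaps through crosslinks that impede PCR.

But this request covers only nuclear peaks, and the separate libraries already tell me which line is which. Fresh nuclei involve no fixative, and losing their mitochondria saves me reads. I will order the standard reagents and isolate nuclei as drafted.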